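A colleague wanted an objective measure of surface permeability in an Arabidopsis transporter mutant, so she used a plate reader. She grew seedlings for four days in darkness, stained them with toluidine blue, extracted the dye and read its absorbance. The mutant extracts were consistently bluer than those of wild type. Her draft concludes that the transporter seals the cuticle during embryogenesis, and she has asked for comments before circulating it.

The readings support a leaky seedling, but they cannot date the defect. An embryo may exclude dye normally and lose that ability after germination, perhaps as rapid elongation stretches a weak cuticle. A more precise instrument leaves this ambiguity in place.

To keep her conclusion, she needs to stain the embryos themselves. She should tag opening flowers and use a wild-type time course to find when embryos are full-sized, undried and largely dye-resistant. Younger material would mislead her, because even wild type only starts to tighten around mid torpedo.

She should then dissect many stage-matched embryos of both genotypes, reject damaged ones, and move the rest in baskets through one minute of 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 and five tap-water rinses. Photographs, including undyed controls, will let her score how many stain and how extensively. Her plate-reader procedure would need its own validation on embryos.

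Excess staining in mutant embryos would support the draft. If they resemble wild type, she should describe a barrier that appears to fail later.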